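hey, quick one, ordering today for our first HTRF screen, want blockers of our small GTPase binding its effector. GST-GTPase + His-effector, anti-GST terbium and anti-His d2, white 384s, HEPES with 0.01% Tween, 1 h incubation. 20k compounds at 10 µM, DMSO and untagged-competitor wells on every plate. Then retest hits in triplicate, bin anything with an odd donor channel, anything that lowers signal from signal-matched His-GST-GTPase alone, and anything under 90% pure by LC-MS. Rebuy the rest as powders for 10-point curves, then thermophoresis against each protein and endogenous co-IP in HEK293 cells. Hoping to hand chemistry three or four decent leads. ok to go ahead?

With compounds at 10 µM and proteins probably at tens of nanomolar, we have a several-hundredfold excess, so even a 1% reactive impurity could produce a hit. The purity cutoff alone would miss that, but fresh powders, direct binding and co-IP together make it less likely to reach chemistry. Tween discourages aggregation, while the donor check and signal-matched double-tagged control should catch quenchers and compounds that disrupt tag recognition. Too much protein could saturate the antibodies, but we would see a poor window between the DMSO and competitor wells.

Those wells would also expose a GTPase that was not properly loaded with nucleotide. Now we can ask the reverse question: could any filter throw out a real blocker? The double-tagged control is meant to respond only to detection artifacts, yet it contains the very GTPase we hope compounds will bind. Energy transfer falls steeply with distance, so a ligand that changes the protein's shape could shift the signal. GST also dimerizes, so some transfer may pass between neighboring molecules, and a binder could alter how they sit together. Having both tags on one chain therefore does not guarantee a constant signal.

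We cannot say how often this happens, but such a compound would lower both assays, perhaps with similar potency, and look just like an artifact. It would be binned before thermophoresis or co-IP could speak for it. With only three or four leads hoped for, losing even one or two matters.

I would order today, adding His-GST with no GTPase, to run at the same concentration as the double-tagged control with identical antibodies and buffer. Bin compounds that lower this tag-only signal. Keep those that lower His-GST-GTPase but spare His-GST, and, since aggregation could give that pattern too, let thermophoresis against GST-free GTPase and the co-IP decide.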